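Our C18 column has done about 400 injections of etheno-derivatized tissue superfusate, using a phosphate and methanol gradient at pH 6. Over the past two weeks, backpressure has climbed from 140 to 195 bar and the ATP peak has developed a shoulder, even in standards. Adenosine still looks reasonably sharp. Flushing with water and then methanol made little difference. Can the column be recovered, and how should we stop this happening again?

It may be recoverable. My best bet is tissue protein or particles fouling the inlet, which would explain both the pressure and the shoulder. ATP elutes early and shows the distortion, while adenosine refocuses on the column.

First remove any guard and inline filter and run a standard. If that cures it, replace them. Check the pressure without the column too, to exclude a blockage upstream.

Otherwise, reverse the column if the manufacturer allows it and flush to waste at half flow. Use about 20 column volumes each of 5% methanol at 40 °C, 50% acetonitrile with 0.1% TFA for protein, and pure acetonitrile. Return through 5% methanol before introducing phosphate, then retest with fresh buffer. If the shoulder remains, the bed probably has a void or permanent fouling, and I'd replace the column. Four hundred biological injections is a respectable life.

To prevent a repeat, use a guard cartridge and spin samples at about 15,000 g for ten minutes after derivatization, since heating can precipitate protein. Filter your buffer and replace it every day or two, because microbes grow well in pH 6 phosphate. After each batch, wash out the salt with 5 to 10% methanol before going to high organic.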